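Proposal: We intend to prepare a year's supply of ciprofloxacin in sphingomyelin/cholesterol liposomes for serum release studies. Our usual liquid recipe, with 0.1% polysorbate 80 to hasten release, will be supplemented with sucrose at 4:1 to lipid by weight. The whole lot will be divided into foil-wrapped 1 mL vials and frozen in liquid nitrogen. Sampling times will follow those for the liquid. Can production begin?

Review: Ciprofloxacin's sensitivity to light is an obvious concern over a year, but the foil deals with it. What troubles me is that a recipe developed in one physical state is being committed wholesale to another. Adding a cryoprotectant does not establish that every other ingredient will tolerate the transition, or that the contents will keep their original form. You could lose the lot to clumping, or stop sampling too early and mistake slow release for incomplete release.

There is specific reason for caution. With ciprofloxacin in hydrogenated soy phosphatidylcholine/cholesterol liposomes, polysorbate 80 causes agglomeration on freezing despite sucrose, while polysorbate 20 and Brij 30 do not. Even these mostly add a burst, and the remaining drug, now crystallized, releases about half as fast as before. The agglomeration is unexplained and your membrane differs, so both outcomes are only suspicions for your material.

Please settle them on a few vials first. Freeze your recipe alongside polysorbate 20 at 0.05%, 0.1% and 0.2%, Brij 30 at 0.1%, and a surfactant-free sample, keeping unfrozen counterparts. Thaw at room temperature and reject any that show deposits or become more turbid over thirty minutes. For the survivors, measure percentage free drug at zero and thirty minutes in serum, and calculate 100 × (R30 − R0)/(100 − R0) from those two readings. This should reveal any slowing hidden behind a burst. Only then fix the surfactant and sampling times.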